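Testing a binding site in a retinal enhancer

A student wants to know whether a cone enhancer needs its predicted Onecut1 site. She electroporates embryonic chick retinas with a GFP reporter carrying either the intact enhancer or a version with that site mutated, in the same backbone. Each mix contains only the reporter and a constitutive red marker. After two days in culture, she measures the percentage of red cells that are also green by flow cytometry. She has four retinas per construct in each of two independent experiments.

Reporter percentages reflect both the enhancer and whatever else is expressed in the cells. A dominant-negative repressor fusion can lift even unrelated enhancers a few-fold over the repressor domain alone, so a rise under such a fusion must be judged against an enhancer from another cell type. Here, however, neither mix contains an effector, and the groups differ only at the binding site. The ordinary comparison is therefore right. Compare log percentages between the two constructs, with experiment as a blocking factor, and report the mutant-to-intact ratio with its confidence interval. A reproducible drop indicates that the site contributes to activity.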